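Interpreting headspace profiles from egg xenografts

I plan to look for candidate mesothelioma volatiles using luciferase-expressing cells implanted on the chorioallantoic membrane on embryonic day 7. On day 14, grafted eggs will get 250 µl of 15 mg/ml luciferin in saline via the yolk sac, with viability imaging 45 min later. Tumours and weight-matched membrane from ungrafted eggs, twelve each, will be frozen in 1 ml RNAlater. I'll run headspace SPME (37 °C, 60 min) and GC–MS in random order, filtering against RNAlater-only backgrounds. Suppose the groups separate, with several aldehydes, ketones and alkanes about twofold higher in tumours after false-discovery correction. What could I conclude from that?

Since only your grafted eggs receive luciferin, I would follow that first. The dose is 3.75 mg, or roughly 0.25 mM if spread through the egg, which would put around a microgram in a 10 mg tumour. Luciferin is polar and essentially nonvolatile, and neither it nor oxyluciferin offers a plausible route to a series of alkanes and aliphatic carbonyls. To explain your result, it or the brief imaging would have to double lipid oxidation or a similar process. The light reaction consumes little of a cell's ATP and oxygen, so that seems unlikely. Sulfur-containing or benzothiazole-like hits would deserve more suspicion.

Next, follow the volatiles themselves. Those made in the egg partly escape into blood and air, and more are lost during dissection, while lipophilic ones stay in the tissue. Freezing then breaks cells, and an hour at 37 °C lets lipids oxidise further, since RNAlater does not reliably stop that chemistry. Its salt drives many compounds towards the fibre, although ammonium can retain some aldehydes. Your blanks remove reagent background, and matched weights make extraction comparable. Still, a difference in lipid or blood content could readily give twofold changes in the vial. That would be a real tissue difference, but it need not reflect emission in life.

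Finally, the source is a human tumour containing chick stroma, compared with normal chick membrane. Species and tissue type could account for differences of this size, which limits how specific you can call them.

You could reasonably conclude that these xenografts have a different ex vivo headspace profile from membrane, and that the elevated compounds are candidates worth pursuing, which is what you set out to find. Luciferin is unlikely to be the explanation. Calling them mesothelioma-specific or breath markers would require more, starting with other human grafts imaged identically and confirmation against authentic standards.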